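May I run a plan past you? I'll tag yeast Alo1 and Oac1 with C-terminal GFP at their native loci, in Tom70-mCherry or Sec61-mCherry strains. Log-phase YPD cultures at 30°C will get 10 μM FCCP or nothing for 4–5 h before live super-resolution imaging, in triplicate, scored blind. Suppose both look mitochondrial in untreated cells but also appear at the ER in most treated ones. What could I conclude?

You could conclude that FCCP causes a pool of both normally mitochondrial proteins to accumulate at the ER, consistent with their being rerouted when mitochondrial import fails.

The thing I'd pause over is the GFP, since it adds about 27 kDa and could disturb folding or targeting. But the same fusions, expressed from their own promoters, go to mitochondria in your untreated cells. Their targeting information evidently works, and the tag alone doesn't send them to the ER. To create your result, GFP would have to supply an ER preference that appears only during treatment. It is a soluble protein with no signal sequence or membrane anchor, whereas Oac1 is a carrier with six transmembrane helices and Alo1 is also a membrane protein. Their own hydrophobic segments are a much likelier reason to end up at another membrane. The tag could affect how long that pool survives, and so how bright it is, but your claim is about location, and I wouldn't hold up the experiment over it.

The mechanism and timing also make sense. FCCP collapses the inner membrane potential, which Oac1 needs for insertion through TIM22. Alo1 is associated with the outer membrane, so its dependence may be less direct. Four to five hours allows plenty of new protein to be made, while protein delivered earlier can stay in mitochondria, so signal in both places is what I'd expect.

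Your markers let you tell those places apart. GFP tracing the perinuclear Sec61 ring is distinctive, and the Tom70 strains show which signal belongs to mitochondria, even once they fragment. With blind scoring and three replicates, a change in most cells is convincing. I'd go ahead, and report that Alo1-GFP and Oac1-GFP are mitochondrial in untreated cells and additionally localise to the ER after depolarisation with FCCP.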